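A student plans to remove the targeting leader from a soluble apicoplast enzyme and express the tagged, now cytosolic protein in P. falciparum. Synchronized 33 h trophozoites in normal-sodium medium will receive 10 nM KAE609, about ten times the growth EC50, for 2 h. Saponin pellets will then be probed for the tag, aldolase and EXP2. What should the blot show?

The treatment strength comes from one response, growth arrest, and is being applied to a different one. Thresholds need not transfer, and a system driven too gently looks like one that cannot respond. Antibody typing of the receptor CD16A offers a comparison: staining that clearly identifies a variant on donor cells can miss it on engineered cells, probably because their receptors are sparser.

Here aldolase, like the donor cells, may give a reassuring result by disappearing while EXP2 remains. The shortened enzyme may nevertheless leave a band, suggesting falsely that it reaches an organelle without its leader.

Neither a multiple of the EC50 nor aldolase loss guarantees an emptied cytosol. A cytosolic enzyme can leak partly at 100 nM and completely at 1 µM, though the evidence is narrow and the cause unknown. The student should run both doses and vehicle for 2 h, using saponin validated for drug-dependent aldolase release. Persistent aldolase calls for checking stage and saponin first. At 1 µM, the leaderless protein should disappear, while the full-length apicoplast form should largely remain.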